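## When a Cas9 design is reused for MAD7

When adapting a Cas9 vector to another nuclease, treat the nuclear localization signal (NLS) as a part that may need replacing. In Komagataella phaffii, with an episomal HTX1-promoter vector targeting GUT1, human-codon MAD7 carrying the SV40 NLS gives few or no mutants. The same gene with the NLS from the host's Set7 protein edits far better. Keeping SV40 and troubleshooting only guides would miss this fix.

Human-codon Cas9 with SV40 edits well in this yeast. The nuclease is a likely but unestablished reason for that contrast, since guides and coding sequences also differ. Running both side by side would settle it.

## The tag and the coding sequence both matter

Set7's advantage holds across different human codon optimizations and for E. coli-codon MAD7. One possible explanation is that Set7 keeps nuclear MAD7 below toxic levels. Another is that it improves nuclear import or stability.

Even with Set7, editing ranges from about a fifth to nine-tenths of colonies, because human codon optimizations differ in how well they work.

## Building and checking the construct

Put the Set7 NLS on the C-terminus of human-codon MAD7 in place of SV40, and use Inscripta's E. coli guide scaffold. Copy exactly a human-codon sequence that already edits well with Set7, without vendor reoptimization. If you have none, compare several versions.

Transform 100 ng each of the Set7 and SV40 plasmids side by side, using the same proven GUT1 guide with a TTTN PAM. Score about 40 random colonies each for poor growth on 1% glycerol minimal plates but normal growth on YPD. If Set7 is far higher, keep it. If both are high, the NLS is not limiting with that guide. If both are low, examine the coding sequence, scaffold and guide expression.

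## Where the Set7 advantage stops

MAD7 with K. phaffii codons can fail with Set7 yet edit with SV40. Don't assume that the advantage carries over to other loci, promoters, hosts or nucleases. Good GUT1 editing also does not ensure success elsewhere. With one guide per gene, the best Set7 construct edits about a quarter of kinase genes, against about two-thirds for the Cas9 system with its own guides.

## When to keep SV40

Keep SV40 for Cas9, and for any MAD7 construct that already gives enough mutants. If a construct edits well elsewhere but fails with one guide, change the guide first. For a new MAD7 build in K. phaffii, start with Set7, then copy or screen the human-codon sequence.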